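When several units pass as one object, objects become fewer and larger although no material is lost.

Magnetic beads carrying RNA gather into clumps when stirred in pure water, probably because the RNA links them. Clumps are easier to capture than lone beads, so treating them as singles gives a flattering picture of a magnetic separator.

Yeast missing an enzyme that cuts mother from daughter form chains in rich broth. Each chain founds one colony, so plate counts fall short. In both examples, the object observed differs from the unit assumed.

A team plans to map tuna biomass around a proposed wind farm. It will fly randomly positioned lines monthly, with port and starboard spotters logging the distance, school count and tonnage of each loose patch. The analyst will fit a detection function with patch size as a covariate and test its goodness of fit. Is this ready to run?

Start by matching the parts.

| Part | Beads | Yeast | Survey |
|---|---|---|---|
| Unit | Bead | Cell | School |
| Object | Clump | Chain | Sighting |
| Grouping favoured by | Pure water | Rich broth | Distance, probably |

Spotters may enter a patch under the aircraft as two sightings and a similar far one as a single sighting. This resembles poor detection of small, distant patches. The model can pass its fit test while crediting the site with too much tuna.

Beads and yeast can be kept apart by changing their surroundings. Grouping by eye has to be handled in the records, so amend the analysis:

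- Before modelling, plot total schools and total biomass for equal-width distance bands.
- If the totals fall, narrow the strip or model detection, ideally for individual schools.
- If they stay flat, use a strip transect. Divide the enclosed biomass by the strip's full width times the distance searched, and map this as a relative index.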